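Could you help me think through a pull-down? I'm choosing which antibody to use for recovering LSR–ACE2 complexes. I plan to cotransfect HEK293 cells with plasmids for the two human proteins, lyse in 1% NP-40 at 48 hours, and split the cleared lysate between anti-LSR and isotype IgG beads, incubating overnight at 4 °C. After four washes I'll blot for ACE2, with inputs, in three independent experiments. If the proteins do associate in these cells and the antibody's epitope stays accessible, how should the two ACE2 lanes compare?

The two bead samples start from the same lysate, so they see equal amounts of ACE2. The anti-LSR beads can recover it both through LSR and through nonspecific sticking, whereas the isotype beads can recover it only through sticking. The comparison depends on whether the complex survives and whether its signal exceeds that background.

One risk is that the complex comes apart in detergent during the overnight incubation and washes. An association held together only by weak transmembrane contacts or shared lipid could be lost this way. However, 1% NP-40 in the cold is a mild, standard condition that preserves many membrane protein complexes, and cotransfection supplies plenty of both partners. Nearly all of the complex would have to be lost to erase the difference, because recovery of roughly a percent of the ACE2 is often detectable. Nothing described suggests such unusual fragility.

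The opposite risk is that overexpressed ACE2, being a membrane glycoprotein, sticks to the beads or aggregates. To obscure the result, this background would need to approach the specific recovery. Clearing the lysate and washing four times usually keep it well below that level, and the isotype lane displays it directly. Eluted antibody chains should not interfere either, since on a reducing gel they run near 50 and 25 kDa, well below ACE2.

The anti-LSR lane should therefore show a clear ACE2 band at roughly 120 to 130 kDa, matching the input band, while the isotype lane should be blank or much fainter. The recovered band may represent only a small share of the total ACE2, which is normal. Consistent enrichment across the three experiments would support using this antibody to recover the complexes, and reprobing for LSR would show how efficiently it captures its target.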